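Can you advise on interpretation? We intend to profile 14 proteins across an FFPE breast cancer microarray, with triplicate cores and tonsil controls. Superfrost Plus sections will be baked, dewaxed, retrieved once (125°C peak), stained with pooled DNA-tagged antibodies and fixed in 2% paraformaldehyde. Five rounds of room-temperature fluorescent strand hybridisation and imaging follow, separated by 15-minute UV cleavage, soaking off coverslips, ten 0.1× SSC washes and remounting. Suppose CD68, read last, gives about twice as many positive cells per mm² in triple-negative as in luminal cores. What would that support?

If this result turned out wrong despite good tonsil staining, I'd look first at tissue loss. CD68 is read after four rounds of ultraviolet exposure, coverslip removal and washing, and cohesive tonsil could survive while fatty breast cores lift. To create a twofold difference, though, luminal cores would have to lose about half their macrophages, relative to triple-negative cores, without that loss being reflected in the measured area. The harshest step, retrieval, happens only once, and the baked sections on charged slides are then post-fixed and handled gently at room temperature. I'd expect a few damaged edges or lost cores, which would be obvious on comparing first and last images. Selective, invisible loss on that scale is unlikely.

I'd next wonder whether leftover fluorescence from an earlier marker was being counted as CD68. That could favour triple-negative cores if the marker were abundant on their lymphocytes. However, the residue would have to survive 15 minutes of cleavage and ten washes, then pass the threshold in about as many cells as there are real macrophages. It would also put an obviously wrong pattern in the tonsil, so I doubt it would go unnoticed.

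Finally, repeated cycles might weaken the CD68 docking strands or their attachment. The antibodies are fixed in place, near-ultraviolet cleavage light is poorly absorbed by DNA, and both subtypes receive the same treatment on the array. Modest dimming of an abundant marker should barely move the ratio.

I would take the result as supporting roughly twice the density of CD68-positive cells, predominantly macrophages, in the sampled triple-negative tumours compared with the luminal ones. That fits the generally greater immune infiltration of triple-negative disease. I'd report it per mm² of intact tissue, without discounting it for being read last, and without inferring macrophage polarisation or function from CD68 alone.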